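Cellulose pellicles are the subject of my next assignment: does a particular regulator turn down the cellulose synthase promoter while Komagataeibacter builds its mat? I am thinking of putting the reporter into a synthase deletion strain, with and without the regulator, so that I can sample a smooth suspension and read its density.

The standard shortcut treats a shared matrix deletion as harmless to the comparison, and it isn't always. Static Vibrio fischeri shows about a twofold LitR effect on its sypA reporter without sypQ, but hardly any with it. That is established only there, so I'll test my own system.

I'll measure the regulator's effect in both cellulose producers and nonproducers. My first attempt, with no guarantee, will be lysing mat and liquid together, inspecting for unbroken cells and normalizing to protein. Once lysis is complete, agreement lets me use nonproducers. Disagreement means I go with the producers.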